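Transport assays are meant to reveal which proteins a cell needs for exporting cargo. Depleting one, SEC23A, scarcely matters at low cargo levels, probably because a relative substitutes. Only busy cells show a clear delay, so examining quiet ones understates its role.

Approach tests aim to measure a mouse pup's attraction to its mother. On bedding with no home scent, pups often freeze, probably inhibited by the strange surroundings, and seem indifferent. In both tests, the negative belongs to the conditions.

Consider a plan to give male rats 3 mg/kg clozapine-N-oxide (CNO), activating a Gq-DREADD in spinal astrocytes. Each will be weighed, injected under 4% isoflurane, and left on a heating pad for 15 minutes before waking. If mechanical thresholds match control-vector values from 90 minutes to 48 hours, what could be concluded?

Activation is examined in just one state, lacking an input that it may need in order to show itself. The motionless rat corresponds to the underworked cell or the scentless floor. The result would apply only to anesthetized dosing, and could not establish that these astrocytes never cause hypersensitivity.

Nor would it mean that nothing happened. Activation depresses nociceptive synapses under anesthesia, while touch and movement in its earliest minutes appear to switch this to potentiation. Testing awake cannot replace that input. Verify receptor expression, then add rats injected awake and immediately allowed to walk, giving CNO to control-vector rats in both conditions. Compare control-corrected changes from baseline, expecting lower thresholds after awake dosing.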